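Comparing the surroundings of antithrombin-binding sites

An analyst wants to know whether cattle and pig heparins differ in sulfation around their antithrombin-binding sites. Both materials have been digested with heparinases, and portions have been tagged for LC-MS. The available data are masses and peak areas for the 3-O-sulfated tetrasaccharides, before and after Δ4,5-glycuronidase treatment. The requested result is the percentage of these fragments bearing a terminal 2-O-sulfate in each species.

Heparinase cleavage creates an unsaturated uronic acid that retains any original 2-O-sulfate. That sulfate blocks glycuronidase, yet many 3-O-sulfated tetrasaccharides survive without it. Summing the survivors therefore inflates the percentage. Because the enzyme prefers neighboring 6-O-sulfation, which is lower in bovine intestinal heparin, the error can even imitate a species difference.

Classify the peaks before summing them. Incubate tagged digest with Δ4,5 2-O-sulfatase alone and compare it with untreated material. Terminal 2-O-sulfation appears as loss of a parent and gain of a differently retained product 79.96 Da lighter, often within an existing peak. Unchanged peaks probably lack the group, and partial conversion may reveal coeluting isomers.

Cross-check the untagged compounds against references of both kinds under identical conditions. The sulfate shifts the maximum near 232 nm down by about 2 nm.

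For each species, divide the untreated ultraviolet area of tagged peaks positive in both tests by that of all the 3-O-sulfated tetrasaccharides, and multiply by 100. Report tentative peaks separately, and use standards or NMR if they could alter the conclusion.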